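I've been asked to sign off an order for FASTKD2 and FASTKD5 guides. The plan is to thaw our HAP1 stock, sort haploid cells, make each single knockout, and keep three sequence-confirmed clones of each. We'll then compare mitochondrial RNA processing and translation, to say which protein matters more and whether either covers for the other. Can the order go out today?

The editing is routine. What I can't find is any step showing that the cells start with both proteins. A knockout measures the difference between having a product and losing it, and if the gene is already off there should be no difference. Clones won't warn me, as they all come from the same vial.

What if FASTKD2 is off in ours? Its knockout would look normal, and I'd rank it unimportant. The FASTKD5 knockout would lack both, so I'd miss any cover that FASTKD2 ordinarily provides. Both errors would favour FASTKD5.

And HAP1 can lack FASTKD2, both message and protein. Other labs seem to detect it, and nobody knows which state is commoner, so reading more won't tell me what's in our freezer.

I'll hold the order and run RT-PCR and immunoblots for all six FASTK members, borrowing 143B as the FASTKD2 positive. I need whole-cell and enriched mitochondrial samples, with a mitochondrial loading control. If FASTKD2 shows up only in 143B, we move the comparison to a line expressing both targets. If everything is there, I'll order, and add a second round of family blots on the finished clones. Relatives could go up or down, and I'll look especially for reduced FASTKD3 in the FASTKD5 knockouts.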